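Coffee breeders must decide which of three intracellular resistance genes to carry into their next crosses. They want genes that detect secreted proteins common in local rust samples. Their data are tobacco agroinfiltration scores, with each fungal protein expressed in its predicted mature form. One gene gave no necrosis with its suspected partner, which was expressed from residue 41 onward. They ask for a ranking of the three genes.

**What must be checked before ranking?**

The negative needs retesting. Removing 40 residues may have cut into the effector itself, making a useful resistance gene look ineffective.

**How should it be retested?**

Recover the complete coding sequence. In one vector, compare deletions of 0, 20, 25, 30, 35 and 40 residues, supplying start codons, with and without the resistance gene. Both intact and shortened forms belong, because either can fail.

**What would change the ranking?**

Consistent necrosis requiring that gene, from any construct, would put it back in contention.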